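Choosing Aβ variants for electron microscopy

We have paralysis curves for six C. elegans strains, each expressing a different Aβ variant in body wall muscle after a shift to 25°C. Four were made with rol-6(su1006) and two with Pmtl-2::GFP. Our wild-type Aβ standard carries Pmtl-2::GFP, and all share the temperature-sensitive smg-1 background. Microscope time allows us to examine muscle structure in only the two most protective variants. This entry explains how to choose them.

1. Set aside any ranking against the single GFP standard. Rollers paralyze later than GFP strains carrying the same construct, despite their abnormal movement, so an ineffective variant could win a microscope slot.
2. Obtain a wild-type Aβ Roller in the same smg-1 background. This is the essential step, because each variant needs a reference sharing its marker. Subtracting a fixed delay is unreliable, since the evidence covers few strains.
3. Pilot each marker, shifting synchronized third-stage larvae from 16°C to 25°C. Score every two hours from 12 to 18 hours onward, starting early for GFP strains to catch their onset.
4. Run variants and references together at least three times to assess consistency. Use three populations totaling over 100 worms per genotype.
5. Read the time to 50% paralysis, T50, and rank by T50(variant) minus T50(same-marker reference) within each run. This avoids crediting the marker's delay to the variant.
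6. Before booking the top two, immunoblot at about 24 hours and normalize whole-lane Aβ to loading, because low expression also mimics protection.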